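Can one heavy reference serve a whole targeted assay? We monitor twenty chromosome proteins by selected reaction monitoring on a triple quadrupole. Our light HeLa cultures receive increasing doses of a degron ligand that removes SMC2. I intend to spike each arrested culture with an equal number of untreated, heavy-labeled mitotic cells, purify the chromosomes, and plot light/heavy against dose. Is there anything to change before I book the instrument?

Keep the reference, but add it as purified chromosomes. A standard corrects only for losses it shares. Condensin depletion seems to make chromosomes fragile, so at strong depletion your light recovery might be half your heavy recovery. That can draw a convincing dose response for a protein whose binding never changes, whatever the instrument. Dividing by H4 afterward may not suffice, since any co-purifying signal need not track chromosome yield.

Prepare the reference and every dose separately with one protocol, aiming for about 80% mitotic cells and pooling roughly three isolations each. Allow extra cells at high doses. Quantify DNA by PicoGreen within its linear range, before SDS. Then give every mixture the same DNA mass of light sample and heavy reference, with each volume equal to that mass divided by concentration.

Include transitions for all four core histones. Once their light/heavy ratios, R, are close to one, plot log2(R_protein/R_H4).

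The evidence is limited to one chicken cell line, so first compare DNA yield per mitotic cell across your doses. If recovery is comparable, spiking cells remains reasonable.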